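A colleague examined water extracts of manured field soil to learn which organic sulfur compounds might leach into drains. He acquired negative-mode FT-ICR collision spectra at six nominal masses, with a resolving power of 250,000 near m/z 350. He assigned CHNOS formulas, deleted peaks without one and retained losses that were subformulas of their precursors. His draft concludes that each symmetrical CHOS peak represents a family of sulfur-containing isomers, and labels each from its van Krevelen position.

The conclusion goes further than the processing allows. Every retained loss agrees with its formula because disagreement was deleted. His peaks are about 1.4 mDa wide (350/250,000), so symmetry cannot exclude different compositions lying closer than that. Manured soil can supply phosphorus and halogen compounds, and their signal may have been counted as sulfur. I recommend reprocessing as follows.

1. Return to the complete peak lists and recalibrate with CO₂ and H₂O losses.
2. Assemble a broad set of losses from negative-mode reference spectra, preferably thousands, each with its formula and compound classes. Include P, Cl and F losses despite their absence from the original search.
3. For every singly charged precursor and product sharing a window, take the difference in measured m/z. Match within ±0.2 mDa, revising that limit according to the standards.
4. With no filter applied, record which matches agree with each formula and which are impossible for it. This change matters most. As a check, expect roughly two-thirds or more of sulfur-loss matches on CHOS precursors and the large majority of nitrogen-loss matches on CHNO precursors.
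5. Repeat with decoy losses and with tighter and looser limits. Precursors that hardly fragment should yield next to no hits.
6. Mark peaks with recurrent, above-chance P, Cl or F losses as possibly mixed or misassigned, and redo their formulas with those elements. Look for confirmation at higher resolution or from isotopologues, such as ³⁷Cl at +1.9970 Da. A ³⁴S signal would not clear the peak.
7. For consistent precursors, replace the single van Krevelen label with proportions of putative classes. Discount CO₂ and H₂O losses, and compare peaks of like intensity because stronger ones match more.

The revised draft should remain cautious. Hidden compositions have been inferred in very few samples, and their share of the signal is unknown. A match does not prove parentage or structure, and a weak peak with no contradictions has not been shown to be pure.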